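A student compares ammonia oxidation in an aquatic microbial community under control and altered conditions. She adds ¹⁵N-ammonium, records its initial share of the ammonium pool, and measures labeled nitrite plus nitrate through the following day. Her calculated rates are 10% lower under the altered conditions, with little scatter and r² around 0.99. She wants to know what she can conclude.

**1. What would a quick verdict of "10% inhibition" get wrong?**

It would equate less labeled product with less oxidation. Regenerated ammonium dilutes the tracer, scaling the calculated rate by the ratio of average to initial labeling. Stronger dilution under the altered conditions could account for the entire difference.

**2. Why do her good statistics fail to exclude this?**

Bottles within a treatment undergo the same dilution, so they agree while being wrong together. Cumulative product also curves very little, and r² can stay around 0.99 even when labeling halves.

**3. What would justify a conclusion?**

She can monitor ammonium's labeled fraction and use its time average as the divisor. She can also incubate matched bottles containing ¹⁵NO₂⁻ and unlabeled ammonium under both conditions. With f as nitrite's average labeled fraction over Δt, nitrite oxidation equals Δ[¹⁵NO₃⁻]/(f × Δt). Multiplying this by (1 − f) and adding Δ[¹⁴NO₂⁻]/Δt gives ammonia oxidation, provided nitrite has no other sources or sinks. Inhibition is supported only if the decrease holds up under one of these approaches.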